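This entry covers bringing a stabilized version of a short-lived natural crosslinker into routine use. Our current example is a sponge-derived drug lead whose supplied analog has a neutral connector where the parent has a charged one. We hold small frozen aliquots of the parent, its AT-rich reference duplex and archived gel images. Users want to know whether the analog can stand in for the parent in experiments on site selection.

1. Test both compounds on sites the parent rejects as well as the reference site. A charged connector can anchor the parent at one site and bar it from others, so its loss may invert the preference. A fully reactive analog may barely crosslink the reference.
2. Use one site per duplex, because overlaps exaggerate yield. Introduce one or two GC pairs at central, reacting and flanking positions, because a lone change may be tolerated.
3. Match pH where possible. Evidence for inversion is slight, and conditions may contribute.
4. Set each dose below saturation on that compound's best duplex, since saturation hides differences.
5. Calculate crosslinked/(crosslinked + uncrosslinked) from denaturing gels. Rank within compounds, because effective doses differ.
6. Analyze fragments after heat depurination and piperidine cleavage, since single-strand adducts escape the crosslink assay.
7. Verify the intact product's added mass, which checks composition but cannot resolve isomers.
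8. Approve the analog only when rankings and reacting bases agree throughout, since shared chemistry does not guarantee shared targeting.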